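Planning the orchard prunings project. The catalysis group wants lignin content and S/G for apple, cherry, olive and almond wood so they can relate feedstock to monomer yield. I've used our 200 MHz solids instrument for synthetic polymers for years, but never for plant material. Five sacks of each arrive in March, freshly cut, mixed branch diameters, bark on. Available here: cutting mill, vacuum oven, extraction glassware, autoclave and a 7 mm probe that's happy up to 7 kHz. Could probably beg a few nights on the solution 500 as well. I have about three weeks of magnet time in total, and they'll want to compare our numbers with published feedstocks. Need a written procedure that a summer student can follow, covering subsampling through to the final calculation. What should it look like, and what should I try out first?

I'd measure lignin by Klason plus acid-soluble lignin, and S/G by whole cell wall HSQC, because those compare best with published feedstocks. Use CP/MAS for screening, since its S/G depends on how overlapping peaks are separated. First, take one branch per species and a reference poplar through everything, aiming for lignin duplicates within one percentage point.

Treat each sack as a replicate, giving 20 samples. On arrival, sort by diameter, weigh the classes and take about 500 g in proportion. Debark, recording the dry bark fraction, because its tannins and suberin inflate lignin values. If the reactor will get bark, analyse a bark-on composite too. Dry promptly at 40 °C, mill to pass 20 mesh and riffle, reserving matching powder for catalysis. Soxhlet extract 5 g with water and then ethanol, recording the loss.

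Following NREL's structural carbohydrates and lignin procedure, stir duplicate 300 mg portions in 3 mL of 72% sulfuric acid at 30 °C for an hour. Add 84 mL water and autoclave in pressure tubes at 121 °C for an hour, supervising both steps. Filter, save the filtrate, then wash the residue, dry at 105 °C, weigh and ash at 575 °C. Acid-soluble lignin is absorbance times volume times dilution, divided by path length and absorptivity (110 L/g/cm at 205 nm, the TAPPI convention). Add the ash-free residue, divide by dry sample mass and correct to unextracted wood.

For HSQC, borrow a ball mill and swell 50 mg of milled wood in 0.5 mL of 4:1 DMSO-d6/pyridine-d5. Allow about five hours each for three sacks per species. S/G is half the S2,6 integral, including oxidised units, divided by G2.

Run CP/MAS overnight on all 20 at 7 kHz, starting with 2 ms ramped contact and a 2 s delay. Fit pseudo-Voigt peaks at 153 (S), 148.5 and 146.5 ppm (G) to one representative spectrum, then lock positions, widths and shapes and fit only amplitudes. S/G is the 153 area divided by the other two combined. Avoid subtracting a softwood spectrum, which tends to read low, probably because its 153 ppm shoulder removes real syringyl signal. Fitting may not do better for every wood, so check each species against HSQC in the pilot.

Report species means and standard deviations between sacks, naming each method. If HSQC falls through, outsource thioacidolysis, which tends to give higher S/G but also reflects the cleavable ether linkages that largely govern monomer yield.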